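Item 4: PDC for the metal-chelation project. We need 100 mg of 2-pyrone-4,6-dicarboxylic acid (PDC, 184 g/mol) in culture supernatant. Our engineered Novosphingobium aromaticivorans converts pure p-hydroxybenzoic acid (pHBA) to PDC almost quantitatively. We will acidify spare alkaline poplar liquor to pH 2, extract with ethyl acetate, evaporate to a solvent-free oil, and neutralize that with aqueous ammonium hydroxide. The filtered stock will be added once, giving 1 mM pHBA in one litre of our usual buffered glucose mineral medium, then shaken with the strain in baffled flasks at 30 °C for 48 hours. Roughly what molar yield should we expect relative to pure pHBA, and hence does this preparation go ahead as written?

One litre at 1 mM pHBA can give 184 mg of PDC, so we need about 54% conversion. That is a fair margin, provided the pHBA from liquor behaves like the pHBA from a bottle. Once neutralized it is the same molecule, so what matters is what travels with it.

Alkali releases pHBA from poplar along with plenty of acetate, some lignin fragments and smaller amounts of other phenolics. Acidification precipitates much of the lignin, and extraction leaves most salts and sugars in the water. Acetic acid partly follows into the ethyl acetate, but evaporation reduces it, and a few millimolar acetate should be tolerable in buffered medium. The solvent itself is gone. Neutralization adds ammonium roughly equivalent to the extracted acids, probably also a few millimolar, which is ordinary for a mineral medium.

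The other phenolics could inhibit growth if concentrated, but pHBA is a major monomer in poplar liquor, so a single 1 mM dose should bring only a modest aromatic load. Nothing accumulates through repeated feeding. Glucose supports growth as usual, baffled flasks supply the oxygenases, and 1 mM product will hardly tax the buffer.

Those companions also affect our accounting. This organism funnels compounds such as vanillate, vanillin and syringate toward PDC, whereas our denominator counts only pHBA. The apparent yield could therefore exceed 100% without anything being wrong, although we cannot say by how much without knowing the liquor's composition.

We should go ahead as written and expect roughly the same molar yield as with pure pHBA, about 100% and possibly somewhat higher from the other aromatics. That means around 180 mg or a little more in the supernatant. The exact figure is uncertain, but we can be quite confident of clearing 100 mg.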